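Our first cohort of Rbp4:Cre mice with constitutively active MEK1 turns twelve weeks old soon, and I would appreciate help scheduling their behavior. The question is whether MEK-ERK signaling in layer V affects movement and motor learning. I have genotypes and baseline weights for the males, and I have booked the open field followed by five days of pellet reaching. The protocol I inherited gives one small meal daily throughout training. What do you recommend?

Replace that feeding protocol. Rbp4:Cre recombines in hepatocytes as well as neurons, leaving these mutants with oversized livers, and modest daily meals can bring illness and death.

Run the open field on full feed. If mutants cover less ground, allow for a bodily cause, since blaming layer V would require a brain-restricted manipulation.

For reaching, familiarize everyone with the pellets, then withhold chow for only 2-4 hours before each day's 5-minute session, using the shortest fast that works. Feed freely afterward. Monitor condition daily, and halt fasting for veterinary review if anyone declines.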